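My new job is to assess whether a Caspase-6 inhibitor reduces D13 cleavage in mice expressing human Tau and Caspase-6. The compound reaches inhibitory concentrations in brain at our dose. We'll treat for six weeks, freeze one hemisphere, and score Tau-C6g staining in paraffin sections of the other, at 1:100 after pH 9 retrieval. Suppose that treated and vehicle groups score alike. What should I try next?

Poor brain penetration would be everyone's first guess, but exposure at this dose is already established.

I should look instead at the assumption that the score comes from the thing we're trying to lower. If a probe also binds something that treatment leaves alone, the reading has a floor, and a high enough floor hides any response.

For Tau-C6g sections, the floor could be the whole signal. This protocol stains even wild-type mouse brain, where the epitope doesn't exist, through a target nobody has identified. The staining therefore wouldn't establish cleavage in either group. Raising the dose or adding mice wouldn't repair that, and I might end up discarding a working compound.

My next move would be denaturing blots of the frozen halves, homogenized in RIPA with protease and phosphatase inhibitors, at about 20 µg per lane. I'd add wild-type brain, intact recombinant human Tau, and about 200 ng of that Tau cut with 330 ng of active Caspase-6 for one and four hours at 37°C. The antibody dilution must reveal the cut standard and leave the intact one blank.

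Before comparing groups, I need the vehicle mice to show a Tau-sized band that neither negative control has. They may not, because Tau-C6g can miss cleaved brain Tau, and its ability to detect cleavage in vivo is unproven. If both groups are blank, I'll report that the assay can't say whether the inhibitor works.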